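How do you know that a band contains what you think it does? Tag the enzyme SOD1 with green fluorescent protein and express it in mouse cells. On a native gel, where charge and shape count as well as mass, it runs almost with the cells' own SOD1, and gets credit for their activity.

Or blot for the glutamate chains that the enzyme TTLL11 adds to tubulin. An unidentified protein between the two tubulins carries those chains too, even when a mutant enzyme barely modifies tubulin, so the mutant looks active. In both cases, a position has two occupants and we count only the one we expected.

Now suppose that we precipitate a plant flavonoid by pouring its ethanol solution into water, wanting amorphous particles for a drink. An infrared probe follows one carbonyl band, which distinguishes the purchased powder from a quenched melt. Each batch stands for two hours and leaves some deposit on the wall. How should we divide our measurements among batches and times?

Our whole schedule would rest on one position, and repetition cannot tell its occupants apart. Amorphous flavonoid is our expected protein, and an unreferenced crystal would be its hidden neighbour, making the particles seem to stay amorphous too long. A drug polymorph can do this in Raman spectra. For this flavonoid in the infrared, it is only a suspicion.

Gel bands can be pulled apart, but we need another property, because matching the melt argues only against the purchased form. In each batch, take suspension and wall deposit separately, say at 5, 20, 60 and 120 minutes. Examine them wet by polarized microscopy, or by diffraction if they are too small, and compare entire spectra. Repeat with fresh batches, which may give different forms. Score a sample as amorphous only when it matches throughout and shows no order.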